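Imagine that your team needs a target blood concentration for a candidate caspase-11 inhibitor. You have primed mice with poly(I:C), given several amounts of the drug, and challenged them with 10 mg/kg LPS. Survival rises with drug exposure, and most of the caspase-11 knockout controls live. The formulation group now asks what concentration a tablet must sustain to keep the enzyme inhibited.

First, find an LPS dose that is lethal to primed mice lacking TLR4. Everything you calculate depends on it. Poly(I:C) induces caspase-11 without that receptor, yet a moderate challenge may still need both proteins to kill. Your knockouts show only that caspase-11 is necessary, so you could be designing a tablet around the concentration that blocks TLR4.

Take wild-type, *Tlr4*−/− and *Casp11*−/− mice and inject 10 mg/kg poly(I:C) intraperitoneally. Wait seven hours, then give ultrapure *E. coli* O111:B4 LPS by the same route, at doses bracketing 25 mg/kg. Dilute it in PBS. Opti-MEM contains insulin, which makes tiny doses lethal through a hypoglycemic shock requiring TLR4 and complement.

Pick the lowest dose at which the TLR4 knockouts consistently reach humane endpoints, and check that the caspase-11 knockouts still do better. You may lose about three quarters of those as well, and you will be tempted to back off. Don't, because that lets the ambiguity return. If no dose satisfies both conditions, survival cannot answer your question.

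Keep watching beyond 48 hours. Wild-type animals succumb in about a day, but those without TLR4 can take two, and an early finish counts delay as rescue.

At best, a selective drug will match your concurrent caspase-11 knockouts. Distinguishing 25% survival from none with 80% power takes roughly 25 to 30 mice per group, so plan a log-rank comparison from your pilot times and record body temperature too.

Now run drug, vehicle and ideally an inactive analog in wild-type and *Tlr4*−/− mice. Base your concentration on protection that remains without TLR4. Add enzyme or binding assays, since a gasdermin D blocker could also pass.

These starting figures rest on few animals from a single colony, so trust your own pilot with your own LPS lot. Even then, death depends only partly on caspase-11, and the calibration won't transfer to unprimed mice, LPS priming or live infection.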